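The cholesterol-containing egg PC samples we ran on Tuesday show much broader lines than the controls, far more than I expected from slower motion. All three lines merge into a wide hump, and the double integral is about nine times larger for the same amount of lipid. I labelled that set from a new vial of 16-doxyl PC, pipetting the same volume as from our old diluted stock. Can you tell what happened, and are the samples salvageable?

You almost certainly added too much label, because the new vial was more concentrated than your diluted stock. Slower motion cannot increase the double integral, whereas nine times more label would turn a usual 1 mol% into roughly 9 mol%, where spin exchange and dipolar interactions merge the lines. Cholesterol may worsen this by encouraging the probe to cluster.

The spectra are unusable for dynamics, but the material is probably salvageable:

1. Confirm the cause by diluting both stocks equally in ethanol, to roughly 100 µM or below, and comparing double integrals. Expect about a ninefold difference.
2. Recover the lipid by Bligh and Dyer extraction. Adding buffer will not help, because it leaves the label to lipid ratio unchanged.
3. Add about eight parts unlabelled lipid per part recovered, at the same egg PC to cholesterol ratio, aiming for 0.5 to 1 mol% label.
4. Dry under nitrogen and then vacuum, rehydrate, and rerun one sample. Three resolved lines should return. If halving the label again sharpens them further, use the lower loading.

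Since egg PC is cheap and oxidises readily, I would make fresh samples unless label is scarce. Prepare the controls alongside them from the same working stock, and write its measured concentration on the vial.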